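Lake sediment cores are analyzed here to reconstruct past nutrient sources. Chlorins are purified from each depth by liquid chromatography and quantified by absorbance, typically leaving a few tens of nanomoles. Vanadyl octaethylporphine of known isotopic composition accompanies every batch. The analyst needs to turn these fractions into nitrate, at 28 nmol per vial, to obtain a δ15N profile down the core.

The accompanying standard is a useful test of the reagent. Although insoluble in water, it gives nearly quantitative nitrate in strongly alkaline persulfate without irradiation. Answering poor recovery with extra pigment wastes sample and leaves the probable cause, inadequate hydroxide, untouched.

1. Use 2.0 g of NaOH (0.5 M) and 1.35 g of recrystallized potassium persulfate (0.05 M) per 100 mL. This matters most, since persulfate breakdown itself uses about 0.1 M hydroxide.
2. Dispense 7 nmol of pigment, which contains 28 nmol of nitrogen.
3. Expose sediment fractions to ultraviolet light for six hours in minimal dichloromethane, as solvent adds nitrogen. Full conversion without exposure is unproven for natural extracts, so retain this until unexposed splits match in recovery and δ15N.
4. Dry completely in combusted vials, add 1 mL of reagent, and cap tightly against evaporation. Autoclave, taking 55 minutes at 120°C as a starting point.
5. Measure nitrate by chemiluminescence, subtract the procedural blank, and divide by 28 nmol. If the standard falls short, examine alkalinity first.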